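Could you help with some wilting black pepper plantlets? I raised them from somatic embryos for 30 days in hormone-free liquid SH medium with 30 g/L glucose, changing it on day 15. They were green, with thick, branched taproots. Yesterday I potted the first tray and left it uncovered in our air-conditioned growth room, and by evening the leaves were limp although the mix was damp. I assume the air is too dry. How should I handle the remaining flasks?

A hasty diagnosis would blame the conversion medium and cost you a month of unnecessary culture. That diagnosis fits pepper embryos converted on 3% sucrose, which develop weak taproots and often fail in soil. Yours were converted on glucose and have the sturdy roots it promotes, so your ordinary explanation of water loss is the sensible one. Leaves formed in a flask are poor at limiting evaporation at first.

Go ahead with normal hardening. Cover the wilted tray now, and avoid adding water to mix that is already damp. Rinse the remaining plantlets gently and pot them in equal parts moist sand and potting soil, enclosing each pot immediately in a moistened clear bag. Keep the bags on for 15 days at about 25°C, with 70% room humidity and 16 hours of light daily. Then open them gradually, watching for renewed wilting.

Well-rooted plantlets need no extra passage on charcoal medium. Record survival and new leaf growth after uncovering to confirm that humidity protection has solved the problem.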